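**Scoring self-paced behaviour**

To measure how people adjust after a missed reach, researchers relate each error to the change that follows. Initial trials, when people are still discovering how the cursor moves, dominate that calculation and lower the answer. Restricting it to steady performance removes their influence.

Receptor assays have a related weakness. A receptor can stimulate production of a messenger through one route while suppressing it through another, leaving the measured level unmoved until one route is disabled. Either way, a lumped measurement understates the process of interest.

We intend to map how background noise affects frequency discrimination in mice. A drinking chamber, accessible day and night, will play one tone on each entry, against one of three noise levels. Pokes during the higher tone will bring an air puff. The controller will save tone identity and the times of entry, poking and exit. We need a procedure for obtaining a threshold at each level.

The visit log is lumped as well. Decisions about drinking are the counterpart of steady reaches or the stimulating route. Mixed among them are in-and-out visits, many probably unconnected with drinking. Counting these as withheld responses increases false alarms, reduces d′ and makes hearing in noise seem too poor. They cannot be trimmed from the session's start or switched off, so use their length.

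1. Plot safe-visit durations, ideally from before punishment begins, and look for a separate spike of short, pokeless visits.
2. If it exists, choose a cutoff covering it before computing d′.
3. Remove all shorter visits, using that cutoff for both tones.
4. Find where d′ crosses 1 at each noise level.
5. Report filtered and unfiltered thresholds together, because some discarded exits are true avoidance.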